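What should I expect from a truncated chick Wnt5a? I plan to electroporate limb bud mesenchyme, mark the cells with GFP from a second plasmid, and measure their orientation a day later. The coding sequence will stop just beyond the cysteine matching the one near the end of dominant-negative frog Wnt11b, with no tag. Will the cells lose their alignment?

They may, but your design inherits its cutting site from a different protein. Conservation at that site doesn't tell you how the remaining piece behaves, and slightly different pieces can reach very different levels, probably because their stability differs. If the frog boundary leaves you little chick protein, normal orientation could be misread as independence from Wnt5a.

That is a reason to check, as the evidence comes from just one ortholog pair in frog embryos. There, trimming a further 12 residues boosts inhibition by human WNT11 and reduces it for frog Wnt11b. Thus the best endpoint can differ even when the ending is native and the cysteine is kept.

Make your planned construct, one about 12 residues shorter and another nearby. Electroporate equal amounts, and blot for a common epitope beside full-length Wnt5a, normalising to loading. Because too much signal can also disorient cells, choose a well-expressed version whose effect is relieved by modest amounts of wild-type ligand.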